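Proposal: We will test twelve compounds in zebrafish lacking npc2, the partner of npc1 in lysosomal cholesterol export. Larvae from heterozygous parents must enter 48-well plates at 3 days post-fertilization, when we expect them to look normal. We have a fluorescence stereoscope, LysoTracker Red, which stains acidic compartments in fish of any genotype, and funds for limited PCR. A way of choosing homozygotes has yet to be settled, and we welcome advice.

Review: Your available marker labels the unwanted majority as well as the wanted minority. With such a marker, initial intensity can be a poor guide, because two populations may fill to similar levels and yet empty at very different speeds.

That is the case for npc1 nulls at this age. Straight from the dye, they are only a little brighter than their siblings. After two hours without it, they stand out by their still fluorescent olfactory placodes, probably owing to a larger lysosomal compartment. Loss of npc2 might act similarly, although the related function doesn't guarantee it. If so, a prompt sort would put healthy siblings in your wells, where they would later pass for cured mutants.

I recommend selecting on persistence, subject to a pilot. Give larvae one hour in 1 µM dye, rinse three times, and move them to dye-free egg water at 28.5°C in the dark, with known wild types alongside. Score individual placodes after one, two and three hours. Spend your PCR budget first on both bright and dim larvae, to learn what fraction of the picks are mutants and what fraction of mutants get picked. If both are acceptable at two hours, adopt that wait and plate only the larvae that remain bright.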